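It is easy to blame an introduced gene when fly larvae that express it in muscle respond weakly to packets of neurotransmitter. But the driver, the genetic switch used to express it, can shrink those responses alone, for unknown reasons. Comparison with ordinary flies charges the gene with everything its delivery system does, and any vehicle missing from a control invites that mistake.

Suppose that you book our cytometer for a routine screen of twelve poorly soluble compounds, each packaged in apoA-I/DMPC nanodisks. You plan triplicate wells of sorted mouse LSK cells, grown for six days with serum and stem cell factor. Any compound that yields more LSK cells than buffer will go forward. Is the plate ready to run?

Your compounds are the introduced gene, your disks are the driver, and your buffer wells are the ordinary flies. Because every compound comes with disks, even inactive ones could pass, so the plate needs changing.

Cargo-free disks can increase total cells and absolute LSK numbers in these cultures. Please don't assume the reverse from HDL's suppression of progenitors in mice, or rely on a negative β-catenin assay, which misses this unexplained effect. We ask for empty-disk wells on every plate, alongside buffer. Equalize lipid and apoA-I doses across all disk wells, and feed them together. Report viable totals and LSK numbers, and advance only compounds that exceed empty disks across independent experiments.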